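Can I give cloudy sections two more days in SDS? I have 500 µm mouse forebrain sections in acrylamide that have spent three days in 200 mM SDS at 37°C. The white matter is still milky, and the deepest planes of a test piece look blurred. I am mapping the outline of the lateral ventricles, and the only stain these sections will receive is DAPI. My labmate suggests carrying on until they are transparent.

Yes, carry on. Extra clearing is a concern for immunostaining, which under these conditions works best after one or two days and loses depth by three, probably as epitopes deteriorate. In that case you would choose the time from each antibody's depth profile, especially as labs report mixed results.

Your only stain is DAPI, which binds DNA and needs no epitope, so transparency is a sensible endpoint. Clear until the milkiness goes, wash for a day, stain, and check in one full stack that the deepest nuclei look sharp.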